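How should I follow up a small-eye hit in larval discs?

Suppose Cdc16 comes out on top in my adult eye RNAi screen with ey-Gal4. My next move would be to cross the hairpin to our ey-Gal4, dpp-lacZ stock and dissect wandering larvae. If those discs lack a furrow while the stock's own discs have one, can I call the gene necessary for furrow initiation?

Dissect knockdown larvae that have no dpp-lacZ before naming the defect. With ey-Gal4 and Cdc16 RNAi, the furrow forms and moves poorly, but adding this reporter stops it forming. Your control would miss that, because the reporter alone permits a furrow.

Grow knockdown siblings with and without it at one temperature, keeping the defect mild enough to worsen. Compare furrow presence and the Elav-positive fraction of the eye field. A consistent gap implicates the reporter or something inherited alongside it. Annotate your hit according to the reporter-free discs.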